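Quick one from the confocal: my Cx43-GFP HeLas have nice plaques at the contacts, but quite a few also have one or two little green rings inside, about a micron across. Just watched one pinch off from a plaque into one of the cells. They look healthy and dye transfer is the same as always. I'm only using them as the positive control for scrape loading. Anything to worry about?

No, that's normal. Those rings are almost certainly annular gap junctions, also called connexosomes, and you've just watched one form. Docked channels don't readily pull apart, so one cell swallows a piece of the plaque, including its neighbour's membrane, as a double-walled vesicle that is then degraded. Cx43 turns over within a few hours, and one or two rings of that size per cell are common in Cx43-GFP HeLas.

With healthy cells, good plaques and unchanged dye transfer, they're fine as your positive control, so carry on with the scrape loading as usual. If you were recording, save the clip, as it would make a nice teaching movie.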